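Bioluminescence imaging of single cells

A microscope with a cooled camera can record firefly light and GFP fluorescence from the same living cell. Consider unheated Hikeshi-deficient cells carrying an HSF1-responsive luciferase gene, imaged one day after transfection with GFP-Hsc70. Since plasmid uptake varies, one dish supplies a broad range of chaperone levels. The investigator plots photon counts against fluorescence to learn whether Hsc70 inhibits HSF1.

A cell's photon count reflects both how quickly it makes luciferase and how long that enzyme keeps working. Hsc70 can influence either, depending on its location. HSF1 is mainly nuclear, whereas luciferase is a chaperone client in the cytoplasm. Without Hikeshi, even the greenest cells deliver little Hsc70 to the nucleus. The plot is therefore likely to slope upward, which does not show that Hsc70 activates HSF1.

The informative experiment uses GFP-Hsc70 with a classical nuclear localization signal, allowing importins to substitute for Hikeshi. Prepare companion dishes with untargeted and export-tagged fusions, confirm their compartments, and group cells by fluorescence. Repeat with the same luciferase under a constitutive promoter. Within each group, divide mean reporter counts by mean constitutive counts. A decline with the nuclear fusion indicates repression, provided endogenous targets such as DNAJB1 also decline by qPCR.

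The upward trend has limited experimental support, and enzyme protection is only its probable cause. The constitutive dishes help test it, since protection should brighten them too.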